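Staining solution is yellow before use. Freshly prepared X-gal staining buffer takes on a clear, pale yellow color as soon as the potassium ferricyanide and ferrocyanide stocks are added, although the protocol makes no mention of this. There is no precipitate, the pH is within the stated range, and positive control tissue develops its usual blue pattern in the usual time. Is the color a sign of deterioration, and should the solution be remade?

No, the color is normal, and there is no need to remake the solution. Potassium ferricyanide is yellow in water, so at the usual concentration of about 5 mM it tints the buffer as soon as it is added. Ferrocyanide is much paler and contributes little. Together they promote oxidation of the cleaved X-gal to the insoluble blue product, keeping the stain close to the enzyme. A clear solution at the right pH that stains the positive control on schedule is working properly.

To keep it that way, store the two stocks separately at 4°C, protected from light, and keep the X-gal stock in the dark at -20°C. Add X-gal just before use, ideally to buffer warmed to 37°C, which helps prevent crystals from forming on the tissue. Replace an iron stock if it darkens markedly, turns green or blue, or develops a precipitate that will not redissolve.

Specimens may pick up a slight yellow cast during a long incubation, and a few PBS washes before postfixing and photography will remove most of it. Go ahead with this batch, and add "solution should be clear and pale yellow" to the protocol for the next person.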